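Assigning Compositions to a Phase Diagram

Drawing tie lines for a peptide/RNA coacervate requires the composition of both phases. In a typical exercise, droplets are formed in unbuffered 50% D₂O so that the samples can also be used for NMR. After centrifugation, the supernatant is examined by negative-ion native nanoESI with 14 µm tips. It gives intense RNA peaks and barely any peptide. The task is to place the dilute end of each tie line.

Converting these intensities into concentrations could put every endpoint too close to the RNA axis. Heavy water selectively weakens the negative-ion signals of peptides and proteins, sometimes to invisibility, while RNA changes little. Sodium adduction is the probable reason. Even a quarter D₂O may cost an order of magnitude.

First establish whether the solvent is responsible. Prepare portions of one supernatant in H₂O and in D₂O, holding concentration and tip size fixed, and collect replicate spectra in both polarities without retuning. Suppression is indicated when the peptide's signal-to-noise falls much further in negative mode and its sodium ladder, spaced about 21/z to 22/z, lengthens. Tips of about 1 µm, ammonium acetate or in-source activation can bring back part of the signal, although activation may dissociate complexes.

Then take the endpoint concentrations from quantitative NMR or another independent assay. The H₂O spectrum cannot supply them, because peptide can mask RNA there. Nor should the D₂O intensities be multiplied by a correction factor, since the size of the loss rests on sparse evidence and varies with spraying conditions.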